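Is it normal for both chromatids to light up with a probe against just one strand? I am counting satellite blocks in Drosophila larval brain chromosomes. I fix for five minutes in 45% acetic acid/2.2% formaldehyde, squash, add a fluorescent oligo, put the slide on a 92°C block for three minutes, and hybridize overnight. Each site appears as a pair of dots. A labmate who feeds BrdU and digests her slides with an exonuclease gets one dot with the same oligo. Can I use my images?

The usual first move is to count each pair of sister dots as one block, and you should do exactly that. Each chromatid contains a complete double helix, including the strand your oligo recognizes. Your 92°C step opens both helices, so both sisters bind the probe.

Your labmate is doing chromosome orientation FISH. She leaves the chromosomes undenatured and removes the newly made, BrdU-containing strands, which normally leaves the oligo a target on only one sister. In her assay, 45% acetic acid can damage DNA enough to produce signal unrelated to BrdU, and a second dot could be mistaken for an exchange. That is why such squashes call for 13% acetic acid/4% formaldehyde.

You expose both strands on purpose and draw no conclusion from differences between sisters, so you have no reason to change fixative. Choose complete spreads, identify the chromosomes by their counterstain, and record one site for each matched pair. Confirm the pattern in several larvae, as you would for any mapping job.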